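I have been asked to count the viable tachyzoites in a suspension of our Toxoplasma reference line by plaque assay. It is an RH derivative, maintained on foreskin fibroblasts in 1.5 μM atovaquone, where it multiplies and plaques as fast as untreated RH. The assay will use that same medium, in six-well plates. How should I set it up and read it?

I will be inferring life from visible growth in an inhibitor, which can go wrong if survivors are held back past the counting date. Mitochondrial DNA repair mutants in atovaquone can look dead at a week and need about twelve days.

But that requires slow growth under drug, and this line keeps its full pace at exactly this concentration. The ordinary schedule applies.

I will plate serial dilutions in triplicate, allow 4–5 hours for invasion, replace the medium and leave the plates undisturbed. On day 6, I will fix with methanol, stain with crystal violet and calculate the titre from wells with separate plaques.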